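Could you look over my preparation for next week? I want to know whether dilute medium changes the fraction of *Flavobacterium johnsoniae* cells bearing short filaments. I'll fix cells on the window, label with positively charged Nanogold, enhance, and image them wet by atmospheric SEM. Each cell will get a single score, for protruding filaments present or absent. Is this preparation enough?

Yes, it is. Enhanced gold falls short when you need to count released vesicles, which stay indistinct until a heavy-metal counterstain, modified NCMIR staining, is added. You are scoring filaments, and gold shows those and the cell outlines clearly, so that overnight step is unnecessary.

Label the fixed cells with 6 µM positively charged 1.4 nm Nanogold for 20 minutes, rinse with double-distilled water, and enhance for 10 minutes. Rinse again and image in glucose solution, treating both growth conditions alike. Go ahead with gold alone.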